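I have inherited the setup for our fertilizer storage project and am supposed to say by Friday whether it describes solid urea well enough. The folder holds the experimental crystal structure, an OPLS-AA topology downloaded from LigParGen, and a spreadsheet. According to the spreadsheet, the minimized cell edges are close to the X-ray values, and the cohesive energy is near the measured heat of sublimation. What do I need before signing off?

Normally I would accept those two matches, but both can survive in a model that loses the crystal. LigParGen calculates its own charges, so I effectively have a different force field from tabulated OPLS-AA. With urea I should expect a dense amorphous solid, probably because the charges are too strong, though that cause is unproven. I will compare both charge sets, then run each model on 5 × 5 × 5 cells for at least 10 ns at 300 K and 1 bar, scaling axes independently. If the molecules end up disordered and immobile, I reject that model.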